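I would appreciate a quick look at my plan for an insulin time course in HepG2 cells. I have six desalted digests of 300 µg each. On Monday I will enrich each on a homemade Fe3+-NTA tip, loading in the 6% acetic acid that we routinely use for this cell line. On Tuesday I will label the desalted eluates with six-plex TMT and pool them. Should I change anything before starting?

Your tags go on after enrichment, so the tips will see ordinary unlabeled peptides. Keep your 6% acetic acid. Milder loading is called for when phosphopeptides already carry TMT as they meet the resin, because they then tend to slip into the flow-through. That cannot happen in your order of work, and your existing recovery estimates still apply.

Enrich all six digests identically, since they remain separate until Tuesday. Dry the desalted eluates, redissolve them in your usual labeling buffer, and then label, quench and pool as planned.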